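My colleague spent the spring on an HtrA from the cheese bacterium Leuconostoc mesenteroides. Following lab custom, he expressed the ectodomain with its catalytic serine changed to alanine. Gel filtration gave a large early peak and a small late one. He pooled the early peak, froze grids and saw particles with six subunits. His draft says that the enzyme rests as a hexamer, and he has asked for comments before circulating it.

The draft needs a measurement of the enzyme with its serine intact. The inactivating change can itself produce hexamers from an HtrA whose wild type is monomeric. Good particle images do not answer this concern: he selected the early peak, and cryo-EM would largely overlook small monomers anyway.

Nor would unfolding the sample to wash out peptides be enough. Trapped peptides might contribute, but the substitution may also alter the protein directly. The mechanism is unsettled and the precedent is a single enzyme, so he needs his own comparison.

1. He should revert the mutation in the same plasmid, preserving the tag and both ends.
2. He should take both proteins through nickel affinity and gel filtration without denaturant, this time keeping the late fractions too. A weakly active HtrA may suffer little self-digestion.
3. He should verify full-length wild type by SDS-PAGE and show that 10 µM enzyme cuts 10 µM β-casein at 37°C.
4. He should run matched loads of 10, 50 and 200 µM on a calibrated column, watching for earlier elution as concentration rises. Repeating this between about pH 6 and 9 will reveal any acid dissociation.
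5. He should divide each apparent mass by the mass calculated from sequence. Flexible monomers can come out somewhat above one, and unclear cases need multi-angle light scattering or ultracentrifugation.
6. He should rerun the early and late peaks separately, since slowly exchanging forms can reflect how a batch was handled.

The resting state is whatever the intact, active wild type shows without substrate. A monomer would be credible for a Gram-positive ectodomain, and the absence of trimers would not imply damage. If intact wild type proves unobtainable, the claim must remain provisional.

Should only the variant form hexamers, he should describe them as mutant-associated, search for bound peptides by mass spectrometry, refold, and add substrate back. His structure could still represent a substrate-bound or membrane-anchored state.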